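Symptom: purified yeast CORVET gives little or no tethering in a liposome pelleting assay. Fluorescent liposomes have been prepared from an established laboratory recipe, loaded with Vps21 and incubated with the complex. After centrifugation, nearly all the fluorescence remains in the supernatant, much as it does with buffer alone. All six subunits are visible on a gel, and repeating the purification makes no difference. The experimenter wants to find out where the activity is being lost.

Check the liposomes before purifying again. Recipes inherited from HOPS work usually contain 1–2 mol% PI3P, but CORVET needs about 10 mol% to tether efficiently. Active protein can look dead at the lower level.

The other lipids matter too. Expect a plain dilinoleoyl PC/PE mixture or a palmitoyl-oleoyl vacuole mimic to fail even with high PI3P. Loose packing probably helps, and it is not known which of the remaining components are needed, so keep them all.

1. Mix, in mol%, 37.6 dilinoleoyl PC, 18 dilinoleoyl PE, 18 soy PI, 10 long-chain PI3P, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE.
2. Prepare liposomes and extrude them to 100 nm.
3. Add one prenylated Vps21, as its GDI complex, per 1,000 lipids. Incubate with 1 mM GTP and 20 mM EDTA for 30 minutes at 30 °C, then add 25 mM magnesium chloride.
4. Combine 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C. Run buffer-only and Rab-free controls alongside.
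5. Read the fluorescence, spin at 2,500 × g for 5 minutes, and read the supernatant.
6. Calculate the tethered fraction as 1 − (reading after / reading before), and compare it with both controls.

If the signal is still weak, go on to examine Rab loading and the complex itself. HOPS with Ypt7 can verify the procedure, but it tolerates varied lipids and cannot show that yours suit CORVET.

The evidence for 10 mol% is limited, so treat it as a working level. It is not an established threshold, optimum or physiological concentration, and it may shift with curvature, Rab density or protein concentration. It is untested for fusion and for other species. To check your own conditions, titrate PI3P to at least 10 mol%, setting PC to 47.6 minus the PI3P percentage.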